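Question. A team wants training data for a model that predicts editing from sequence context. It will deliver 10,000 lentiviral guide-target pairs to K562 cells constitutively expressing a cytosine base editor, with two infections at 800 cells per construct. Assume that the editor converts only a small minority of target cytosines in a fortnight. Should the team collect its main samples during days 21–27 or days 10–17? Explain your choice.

Model answer. The familiar concern is that saturation will hide differences between sequences, but so slow an editor leaves plenty of room on either schedule.

What separates the options is how long cells reproduce while bearing a possible cost. Any lightly burdened minority gains with each generation, and large numbers offer no protection because the gain is systematic. After transfection with the toxic carrier polyethylenimine, for instance, even harmless permanent edits can become rarer, probably because the cells that received most carrier are outgrown.

Here the candidate burden is continuous editor activity, and the beneficiaries would be mostly unedited cells. The model would learn efficiencies that are too low and partly reflect growth. This mechanism is unproven, and the timing can't be deduced from it, but in K562 editing and replicate agreement can both fall from about three weeks.

The team should choose the earlier period, harvesting on days 10, 14 and 17. Samples from days 3, 6, 21 and 27 should reveal the rise and any decline. Using guides with at least 100 reads in every compared sample, it should confirm which consecutive days have near-maximal editing and concordant replicates. It should then pool those days' reads within each replicate, and recheck agreement before merging the replicates for training.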